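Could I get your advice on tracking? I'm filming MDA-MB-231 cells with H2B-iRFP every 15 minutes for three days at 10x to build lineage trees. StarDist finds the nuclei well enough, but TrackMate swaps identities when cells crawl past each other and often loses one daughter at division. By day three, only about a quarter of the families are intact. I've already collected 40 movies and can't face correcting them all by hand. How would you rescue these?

I'd keep the StarDist detections and redo only the linking, starting with Trackastra, whose pretrained models handle divisions.

1. Correct 10 to 20 families from two movies, including a crowded one, as a benchmark.
2. Check the masks around failed divisions. Size or quality filters often discard small anaphase nuclei, so relax these if daughters are missing.
3. Run Trackastra on the images and masks with divisions enabled, and score swaps and missed daughters against your benchmark.
4. Compare it with TrackMate's LAP tracker with splitting enabled. Start around 30 to 40 µm for linking and splitting, with two-frame gap closing and area and intensity penalties on linking. If both struggle, try btrack for motion modelling or Ultrack for merged nuclei.
5. Batch the winner, then flag cycles under about 12 hours, sudden brightness changes, and tracks starting or ending away from the edges. Review just those events, for example in Mastodon.

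Some crossings will be unresolvable at 15 minutes. If full trees remain unreliable, analyse mother and daughter pairs or curate a random set of founders, since keeping only intact families favours slow, isolated cells.

For future movies, image every 5 minutes and seed more sparsely, or dilute labelled cells with unlabelled ones.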